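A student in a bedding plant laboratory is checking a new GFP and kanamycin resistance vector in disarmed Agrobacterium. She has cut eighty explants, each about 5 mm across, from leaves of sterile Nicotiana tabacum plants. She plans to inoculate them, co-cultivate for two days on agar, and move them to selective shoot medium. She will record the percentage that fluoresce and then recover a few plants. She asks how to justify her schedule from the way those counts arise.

An explant is counted as positive only if its cells receive and express the DNA and the tissue survives its contact with bacteria. Let D(t) be the probability of successful delivery after t days of co-culture, and let S(t) be the probability that such an explant remains usable. Among N inoculated explants, the expected number of positives is N × D(t) × S(t).

D rises with time and then levels off. S falls as bacteria multiply. Another day therefore helps only while the proportional gain in D exceeds the proportional loss in S.

In Impatiens walleriana multiple bud clusters, D is still close to zero at two or three days and becomes useful at six or seven. The remedy there is to keep S high with barely damp filter paper, which limits overgrowth for up to ten days, and to wait longer. That timing has a small evidence base and no established explanation, so it is not a rule for other plants.

Her explants are tobacco leaf pieces. They transform readily within two or three days, so D is already high when she plans to stop. Extending to a week would add little delivery while increasing the risk of overgrowth. Her ordinary schedule is right, and she should proceed as follows.

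1. Immerse the pieces in the bacterial suspension according to her standard tobacco protocol, and blot them.
2. Co-cultivate them on agar medium for two days at about 24°C.
3. Transfer them to tobacco shoot medium with the usual kanamycin selection and an antibiotic to suppress Agrobacterium.
4. On a preset day after inoculation, compare them with uninoculated leaf tissue and calculate 100 × positives / 80. Record any browned or overgrown pieces without removing them from the denominator.
5. Root the resistant shoots, check that they fluoresce throughout, and confirm integration molecularly. Count no more than one independent line from each leaf piece, and report this yield separately from the fluorescence percentage.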